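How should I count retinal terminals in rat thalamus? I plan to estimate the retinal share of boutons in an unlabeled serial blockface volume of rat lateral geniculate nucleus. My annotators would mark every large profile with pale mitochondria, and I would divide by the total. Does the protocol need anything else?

**Best answer:** In unlabeled blockface images of adult mouse geniculate, interneuron dendritic terminals overlap retinal boutons in volume, and some have pale mitochondria. Your two criteria cannot establish retinal origin there. Results differ between labs, and the extent of the overlap in rat needs checking in your own stack.

These terminals both make and receive synapses, so follow pale boutons of every size through consecutive sections and count how many receive one. Remove those from the retinal tally, leave truncated boutons with no visible input unresolved, and call the rest putatively retinal.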